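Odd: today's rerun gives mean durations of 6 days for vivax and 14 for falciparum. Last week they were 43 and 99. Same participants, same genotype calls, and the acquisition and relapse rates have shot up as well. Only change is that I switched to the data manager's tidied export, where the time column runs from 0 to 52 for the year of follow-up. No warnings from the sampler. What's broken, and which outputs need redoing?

The new time column is almost certainly in weeks, while your model expects days. A year running from 0 to 52 fits that, and both durations have shrunk sevenfold: 43/7 is about 6, and 99/7 is about 14. The model sees the same events in a seventh of the time, so acquisition and relapse rates rise too. The sampler has no way of knowing the units, so it had nothing to warn you about.

Multiply the column by seven on import and refit. First, though, check whether it holds whole numbers or decimals. If visits were rounded to whole weeks, multiplying won't recover the true intervals, and two visits in one week may share a time point. In that case, ask the data manager for the visit dates and calculate days from those. Check treatment times, prophylaxis windows and censoring times as well, since the export may now mix units.

Redo everything fitted or derived from that export, including durations, clearance, acquisition and relapse rates, their intervals, incidence per person-year, seasonal terms, predictive checks, and any simulations or figures built on them. Unitless estimates, such as detection probability or the share of infections due to relapse, may barely move, but take them from the new fit too. I wouldn't just rescale today's results, because your priors and any fixed windows were still in days. Genotype calls, raw prevalence and multiplicity of infection are unaffected, as are last week's results.

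To confirm it before the full run, compare a few participants' visit times in the two files, where the ratio should be seven. The refit should then land close to 43 and 99 days. If it doesn't, compare row counts and the coding of missed visits, in case the tidying also dropped negatives or turned blanks into zeros, and use the old file meanwhile.

While you're in the script, rename the column time_days and make the import stop unless maximum follow-up is roughly 365.

Separately, if your calls come from one locus, the model may split long vivax infections into short ones joined by relapses. In that case, report the 43 days as a probable lower bound unless it recovers long durations from simulated data.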